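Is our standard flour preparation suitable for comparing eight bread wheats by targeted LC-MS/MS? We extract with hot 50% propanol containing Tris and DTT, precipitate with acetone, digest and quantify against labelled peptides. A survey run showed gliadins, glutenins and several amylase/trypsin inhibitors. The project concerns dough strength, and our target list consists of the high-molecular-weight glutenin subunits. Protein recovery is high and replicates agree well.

Best answer: Yes, keep it. You would reconsider if you wanted totals for the salt-soluble amylase/trypsin inhibitors, because this preparation can under-recover some despite high protein yield. Ammonium bicarbonate often does better for those, though reports conflict and you would need to check side by side. Your targets, however, are glutenins. Their disulfide-linked polymers dissolve in warm aqueous propanol with a reducing agent, whereas mild bicarbonate would leave most behind. Treat all eight flours identically, use subunit-specific peptides, and include your normal pooled quality control.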